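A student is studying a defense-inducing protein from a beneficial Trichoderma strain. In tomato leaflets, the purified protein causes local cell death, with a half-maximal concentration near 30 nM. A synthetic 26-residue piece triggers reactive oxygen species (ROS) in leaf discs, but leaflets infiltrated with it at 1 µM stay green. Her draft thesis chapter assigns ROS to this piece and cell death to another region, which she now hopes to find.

**Question 1. Do the green leaflets show that death requires another region?**

They do not. A free peptide can trigger ROS without visible death even though the same segment kills when fused to a carrier. She could spend months seeking a second epitope that does not exist. Evidence for this effect comes from one protein family, so she should check her own segment in both formats, with exactly matching residues.

**Question 2. How should she map the two responses?**

She should use peptides for ROS and fusions for death. First, she tests overlapping 30-mers in a luminol leaf-disc assay at 1 µM and retests negatives at 10 µM. She trims the overlap shared by active peptides, comparing half-maximal concentrations to define a core.

Next, she expresses that core, a version with four native residues added on each side, and stepwise truncations in E. coli behind an N-terminal His tag and maltose-binding protein (MBP). She purifies them on nickel resin without removing the carrier.

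A full-length dilution series from about 1 nM to 1.5 µM sets the dose. With her midpoint near 30 nM, 1 µM of each fusion is reasonable. Every leaf also receives identically purified MBP and the full-length fusion. She scores on days two to five in three independent experiments.

**Question 3. What must she establish before rewriting the chapter?**

A segment counts as inactive at that dose only if its fusion repeatedly resembles MBP while a longer fusion kills. She should verify the insert by mass, since its loss barely shows on a gel.

She then scans the core with alanine substitutions, again using fusions for death and peptides for ROS. Shared essential residues support one epitope, and she confirms that inactivating substitutions abolish both responses in the whole protein. She reports each minimum with its readout, format and dose, without claiming that an active fusion's insert works alone.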